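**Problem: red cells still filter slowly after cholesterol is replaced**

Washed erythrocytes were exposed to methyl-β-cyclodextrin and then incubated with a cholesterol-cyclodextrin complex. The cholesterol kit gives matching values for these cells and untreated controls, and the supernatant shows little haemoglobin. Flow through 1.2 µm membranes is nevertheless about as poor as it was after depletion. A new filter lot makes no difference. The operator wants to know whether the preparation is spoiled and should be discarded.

**Possible cause:** Depletion removes both the cholesterol-rich domains around the rim and the central domains that also contain abundant sphingomyelin. Replacement may bring back total cholesterol and central domains while leaving the rim bare. A kit cannot detect this, and improved osmotic resistance or calcium does not exclude it.

**Check:** Locate and count domains in living cells.

1. Repeat all three conditions with one donor's fresh blood, because domains disappear in cold storage. Verify removal and replacement, without excess, in washed-cell extracts.
2. Derive acceptance limits from untreated replicates before scoring. No standard threshold has been validated.
3. Centrifuge mCherry-D4 cholesterol probe, in medium with 1 mg/mL albumin, at 20,000 g for 10 minutes. Filipin is unsuitable because it distorts erythrocytes.
4. Incubate suspended cells with 0.55 µM cleared probe (25 minutes, 20 °C), then wash gently.
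5. Allow four minutes of attachment to poly-L-lysine, renew the medium and allow four minutes of spreading. Image confocally without delay, at a consistent temperature.
6. Stain separate attached cells with BODIPY-sphingomyelin (0.75 µM, 15 minutes) to reveal central domains.
7. Record rim and central counts per face, and divide the rim count by their sum. Do not rely on brightness. Cross-check positions on unspread cells in uncoated chambers.

**Action:** Untreated cells must show rim domains and depleted cells must lose them, or the check is uninformative. Replacement is complete only when content, counts and rim share all meet your limits. If the rim remains empty, report partial recovery. Slow flow then neither proves damage nor rules out cholesterol. Keep the condition if haemolysis, volume and shape are normal, because it separates quantity from arrangement.

**Caution:** This guidance rests on sparse room-temperature evidence with one regimen. Expect fewer domains at 37 °C. The probe may influence their location, and they have not been proven to govern deformability.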